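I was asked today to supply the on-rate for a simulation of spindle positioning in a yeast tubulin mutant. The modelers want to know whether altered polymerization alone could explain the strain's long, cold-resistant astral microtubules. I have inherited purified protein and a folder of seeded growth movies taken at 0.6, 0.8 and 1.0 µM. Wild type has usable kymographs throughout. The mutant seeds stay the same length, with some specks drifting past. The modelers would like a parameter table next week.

A hasty table would list the mutant on-rate as zero, and the simulation would then predict no microtubules in a strain that has unusually long ones. What I really have is a missing measurement. Cold resistance hints that this tubulin assembles readily, and at these loadings it may be assembling in solution. The specks don't prove that, though I can pellet a warmed sample to look for polymer or aggregates.

My main job is to find where the mutant can be measured. I'll confirm the wild-type range with today's buffer, then take pure mutant down through 0.6, 0.4, 0.3, 0.2 and 0.1 µM. I mustn't stop where wild type stops growing, since the mutant's range could begin there.

If I get extensions, I'll collect rates at several workable concentrations and spend the remaining chambers on independent repeats. For each protein I'll fit growth rate against total concentration as v = kC − b. The ratio of slopes gives the modelers the relative apparent on-rate, even with no concentration in common. I'll flag b/k, the apparent critical concentration, as a distant extrapolation, and I won't choose loadings from it.

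If nothing works pure, I'll compare 1:1 blends with wild type at equal totals. Half of my old top loading is 0.5 µM, which might grow unaided, so I'll use totals of 0.6, 0.75 and 0.9 µM and check wild type alone at 0.45 µM. Growing blends beside a bare control would show that the mutant participates. This fallback is thinly supported, and reducing the mutant fraction after a failure would be untested.

That route would also change what I can deliver. One ratio cannot give the pure mutant's on-rate, because the effect may be nonlinear. I would label the slope as the blend's and leave the mutant entry undetermined.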